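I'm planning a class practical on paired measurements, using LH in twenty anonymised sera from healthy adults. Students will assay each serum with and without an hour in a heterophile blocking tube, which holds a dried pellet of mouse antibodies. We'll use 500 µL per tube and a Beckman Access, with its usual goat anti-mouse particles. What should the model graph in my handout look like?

Best answer: You needn't allow for dilution, as a dry pellet adds practically no volume.

What matters is that your supposedly inert additive is something the detection system recognises. Such an additive can change the signal even when it has nothing to block. Your anti-mouse particles will encounter extra mouse antibody, and this is probably why the tubes can inflate LH on this analyser. Students promised a flat line or a slight fall would blame their pipetting, or decide that hidden hormone had been released.

Draw a cluster near no change with a ragged upward tail. That shape is known from experience and can't be deduced from the chemistry. Roughly a quarter of sera may at least double, occasionally reaching 40-fold, although the evidence is limited and healthy adults may differ.

Have students plot each treated/untreated ratio on a log scale and report the median, range and fractions doubled or halved. Send both aliquots of any jumpers for Roche testing, where they should agree.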